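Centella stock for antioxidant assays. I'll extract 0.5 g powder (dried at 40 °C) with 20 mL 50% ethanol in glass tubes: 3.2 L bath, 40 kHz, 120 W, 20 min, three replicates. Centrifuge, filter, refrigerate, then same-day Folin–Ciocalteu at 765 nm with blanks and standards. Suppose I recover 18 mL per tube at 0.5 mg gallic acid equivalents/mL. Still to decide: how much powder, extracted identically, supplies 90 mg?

Each tube supplies 18 mL at 0.5 mg/mL, or 9 mg gallic acid equivalents. That is a recovered yield of 18 mg per gram of powder, which already allows for liquid left in the pellet and filter.

Sonication could warm the bath enough to degrade phenolics, but the available energy is limited. Even if all 120 W became heat for 20 minutes, the resulting 144 kJ would warm 3.2 L of water by only about 11 °C. A filled bath starting at room temperature would finish at roughly 30 to 36 °C, below the temperature at which the material was dried. Appreciable degradation is unlikely in that time, and any small loss is already included in the measured yield.

The Folin–Ciocalteu colour responds to reducing capacity, so ascorbate and, more weakly, sugars can contribute. An extract without phenolics could therefore still give some colour, which solvent blanks would not remove. In dried Centella extracted with aqueous ethanol, however, caffeoylquinic acids and flavonoids are likely to supply much of the signal. The target is also expressed in the same gallic acid equivalents, so any other reducing contribution scales with the powder and leaves the calculation unchanged.

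Supplying 90 mg gallic acid equivalents therefore takes 5.0 g of powder, extracted as ten 0.5 g tubes with 200 mL of 50% ethanol in total. This should return about 180 mL of stock at 0.5 mg/mL.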